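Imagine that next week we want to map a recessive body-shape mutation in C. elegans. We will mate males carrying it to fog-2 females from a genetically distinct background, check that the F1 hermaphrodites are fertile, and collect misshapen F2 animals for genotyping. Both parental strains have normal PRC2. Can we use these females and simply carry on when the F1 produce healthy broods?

We can. You may remember a case where the mother deserves much more thought. Males lacking the PRC2 subunit MES-3 sire mostly sterile hermaphrodites with mes-3/+; fem-2(ts) females, so anyone claiming zygotic rescue with different females needs that cross as a control. But look at our parents. Their PRC2 is intact, and there is no paternal H3K27me3 defect for us to overlook. All we ask of fog-2 is that it guarantee cross-progeny, which is its standard job. So set up the mating, let the F1 self, and pick your F2 animals.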